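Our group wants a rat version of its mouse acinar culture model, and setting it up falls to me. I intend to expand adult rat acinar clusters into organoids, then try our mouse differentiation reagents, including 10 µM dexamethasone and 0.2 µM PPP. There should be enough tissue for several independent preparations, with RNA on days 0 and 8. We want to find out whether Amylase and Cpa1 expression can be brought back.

In expanded mouse acinar organoids, the final enzyme mRNA level depends on when these drugs stop. Ending exposure on day 4 yields strong induction by day 8, whereas dosing straight through does not. Rat cells may behave similarly, but I have to check. A weak response to continuous dosing alone could make me abandon a usable model.

I'll make three sets of wells from each preparation. The first gets only base, the second gets both drugs for four days and then base, and the third gets them for all eight. Solvent, feeding days and base supplements, nicotinamide included, will match. I'll compare the gains in Amylase and Cpa1, since shrinking ductal or proliferation markers cannot establish maturation.

This will tell me which timetable suits rat cells. It won't distinguish a changed response in maturing cells from cumulative drug stress.

Should neither treatment outperform base, I'll look into passage, growth medium, genotype and the drug stocks. Should continuous dosing outperform base and do at least as well as the short exposure, I'll skip withdrawal. Should the short exposure consistently lead, day 4 withdrawal goes into the rat protocol.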